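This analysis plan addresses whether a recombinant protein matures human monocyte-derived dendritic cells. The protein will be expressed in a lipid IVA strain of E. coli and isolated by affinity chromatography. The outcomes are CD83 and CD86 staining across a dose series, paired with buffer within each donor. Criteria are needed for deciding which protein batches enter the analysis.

The customary criterion would be a negative TLR4 assay, but that overlooks other bacterial stimulants. Every batch will therefore receive polymyxin B treatment, which can markedly lower them (200 µl resin per milligram, protein at 1 mg/ml, 8 hours of mixing at room temperature).

Acceptance requires buffer-equivalent signal at the working dose on THP-1 NF-κB reporters expressing added CD14, MD2 and TLR4. Lines lacking these additions may underreport contamination despite detecting synthetic lipopeptides readily. Since supporting evidence is sparse, each batch will be titrated against its untreated counterpart at equal, remeasured concentrations.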